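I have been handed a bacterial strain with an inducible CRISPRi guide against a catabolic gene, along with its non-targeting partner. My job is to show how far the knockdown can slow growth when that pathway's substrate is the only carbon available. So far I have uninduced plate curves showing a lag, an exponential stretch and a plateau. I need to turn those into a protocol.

My main decision is when the inducer goes in. My instinct says immediately, but here repression deprives a cell of its food. Any cells that happen to repress poorly could leave lag first and dominate my curve. Whether or not that is the mechanism, letting growth begin before inducing can nearly halve the lowest rate I reach.

So I will start uninduced cells on the substrate and dose them as soon as log density rises steadily. I cannot wait long, because the enzyme they already contain keeps working until it is diluted or degraded. Using blank-corrected values, I need log2(plateau OD / induction OD) above three, and more if the protein is very stable.

Since the slowdown arrives late, one overall fit or a final OD could miss it. I will take sliding slopes of ln(OD) and compare the minimum with the rate before dosing and with the induced non-targeting strain at similar density.

Support for this timing comes from just one guide and operon, so a row induced from the start belongs on my plate too.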